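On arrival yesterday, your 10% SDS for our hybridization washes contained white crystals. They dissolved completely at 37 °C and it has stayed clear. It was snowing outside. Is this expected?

Yes, this is expected. SDS crystallizes out of a 10% solution below roughly 15 °C, so it often arrives that way in winter. Neither the cold nor warming to 37 °C harms it, and it is fine for your washes.

Invert the bottle gently a few times to make sure it is evenly mixed, then store it tightly capped at room temperature. If crystals return, dissolve them fully before taking any out, or the concentration will be off.

When making washes, add the water before combining the SDS and 20x SSC, since concentrated salt also precipitates it.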